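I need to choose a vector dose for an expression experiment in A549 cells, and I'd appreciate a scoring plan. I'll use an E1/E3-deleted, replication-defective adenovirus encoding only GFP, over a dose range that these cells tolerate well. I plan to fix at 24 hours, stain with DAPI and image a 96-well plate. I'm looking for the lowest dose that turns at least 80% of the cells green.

You can score this by GFP and nuclear counts. The thing to ask of any reporter virus is whether it fuses and kills the cells being counted. MHV-A59-GFP does both to L929 cells, and an undetermined share of its syncytia show no GFP, so that assay calls for a separate search for clustered nuclei. Your vector has no fusion protein and lacks the E1 genes it needs for normal replication, which A549 cells don't supply. At well-tolerated doses, you will be imaging intact, separate cells.

Here is how I would run it.

1. Plate the cells so that they will still be subconfluent at fixation. Count a spare well on the day of transduction so that you can express doses per cell.
2. Apply a twofold dilution series in triplicate, with the same volume in every well. Leave several wells without vector.
3. At 24 hours, fix the whole plate and stain it with DAPI.
4. Choose an exposure that shows dim cells without saturating most of the bright ones, and use it throughout. Take several fields from the same positions in each well.
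5. Identify each nucleus, expand its outline slightly, and measure mean GFP within that outline. Inspect a few overlays to confirm that neighbors are being separated.
6. Place the cutoff just above the intensities in the vector-free wells. For each well, divide the number of cells above it by the number of nuclei.
7. Plot that percentage and the total cell count against dose. The cell count is the routine confirmation that the dose is tolerated.

There is no need for syncytium detection or an hourly cell-death time course. Pick the lowest dose that reliably reaches 80% green cells with a normal cell count, confirm it on a second day, and use it for your experiment.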